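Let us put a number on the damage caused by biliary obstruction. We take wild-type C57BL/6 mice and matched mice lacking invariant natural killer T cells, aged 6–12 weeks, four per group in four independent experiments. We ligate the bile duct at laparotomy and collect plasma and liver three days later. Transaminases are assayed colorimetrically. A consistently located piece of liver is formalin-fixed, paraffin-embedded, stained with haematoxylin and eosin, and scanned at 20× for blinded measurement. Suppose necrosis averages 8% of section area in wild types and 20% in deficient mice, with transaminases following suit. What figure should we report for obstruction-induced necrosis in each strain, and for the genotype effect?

To call this necrosis obstruction-induced, I need to know roughly how much there would be without obstruction. There are no sham-operated mice, so I wonder whether anaesthesia, laparotomy and liver handling could contribute. They can raise transaminases briefly, especially AST from cut muscle, but that largely subsides by three days. Competent surgery leaves essentially no parenchymal necrosis, apart from an occasional small surface injury. To alter these figures materially, it would have to kill several percent of the section, and to explain the genotype gap it would have to kill an extra 12% in deficient mice alone. That is implausible, whereas bile infarcts of this extent are expected after ligation. Nor do mice lacking invariant natural killer T cells normally have necrotic livers.

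I also consider whether patchy infarcts could make one piece misleading. They add scatter, and lobes can differ, but the same site is measured in sixteen mice per genotype. The transaminases, which reflect the whole liver, agree with the histology, so a local sampling accident is unlikely to explain the difference.

I would report necrosis three days after bile duct ligation as 8% of section area in wild types and 20% in deficient mice, with no background subtraction. The genotype effect is 12 percentage points, or 2.5 times the wild-type area, with a confidence interval calculated from individual mice and allowing for experiment. Shams would document the near-zero baseline, but I would not expect them to change those numbers.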